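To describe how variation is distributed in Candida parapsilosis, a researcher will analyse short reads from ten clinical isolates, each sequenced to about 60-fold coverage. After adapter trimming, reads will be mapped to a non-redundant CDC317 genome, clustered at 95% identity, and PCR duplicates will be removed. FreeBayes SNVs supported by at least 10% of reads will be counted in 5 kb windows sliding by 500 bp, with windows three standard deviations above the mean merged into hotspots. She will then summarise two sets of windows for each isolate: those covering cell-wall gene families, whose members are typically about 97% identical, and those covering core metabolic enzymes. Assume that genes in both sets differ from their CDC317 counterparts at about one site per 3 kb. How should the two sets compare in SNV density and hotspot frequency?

The cell-wall windows will show far higher apparent SNV density and many more hotspots than the metabolic windows, even though the true divergence is the same.

At one difference per 3 kb, either set should contain about 1.7 SNVs per 5 kb window, and single-copy metabolic genes will give roughly that. However, family members that are 97% identical will be merged by clustering at 95%, so reads from several copies will map to one representative. Differences between the copies will then look like heterozygous variants. A 3% difference amounts to roughly 150 sites per 5 kb of collapsed sequence, about ninety times the real signal. Even windows only partly covering such genes could gain dozens.

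The filters will not prevent this. A base unique to one of two to five copies appears in roughly 20–50% of reads, comfortably above the 10% cutoff, and these reads are not PCR duplicates. Provided collapsed regions are a small part of the genome, many will exceed the three-standard-deviation threshold, producing much the same hotspots in all ten isolates.

She should map to the complete, unclustered assembly, retain confidently placed reads, mask regions with excess depth and report SNVs per callable base. Copies that short reads cannot distinguish should be excluded or resolved with long reads. The two sets should then have similar densities, with no excess of hotspots in cell-wall genes.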